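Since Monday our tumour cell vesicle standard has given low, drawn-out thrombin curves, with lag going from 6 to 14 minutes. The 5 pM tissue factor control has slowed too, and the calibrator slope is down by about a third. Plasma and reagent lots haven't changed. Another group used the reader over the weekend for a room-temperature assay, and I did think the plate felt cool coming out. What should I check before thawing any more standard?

Check the reader's temperature first, as it was probably left at ambient or with the heater off. Cooling slows both coagulation and the calibrator's cleavage of substrate, which fits all three changes. The calibrator doesn't depend on clotting, so degraded vesicles can't explain its drop.

I'd work through it in this order:

- Confirm that the setpoint is 37 °C and that heating is on in the protocol you actually run. Restart the instrument and software if the other group used a different program, and look for logged temperatures from Monday onwards.
- Allow about 30 minutes to warm up, then check independently. Leave a plate containing water inside for 15 minutes and probe central and edge wells immediately on ejection. A display showing 37 °C with cool wells suggests a heater or sensor fault.
- Run only the calibrator and 5 pM control in your usual plasma. Preincubate the plate for 10 minutes at 37 °C and use warmed buffer for freshly made substrate and calcium mix.

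If the slope, lag and peak return to their usual ranges, thaw one aliquot of standard and carry on. If the wells are warm but the run is still abnormal, there are two other things to check:

- The dispenser may be underdelivering or holding rinse water, which would reduce both substrate and calcium. Flush and prime it, then weigh ten 20 µL shots of water, expecting about 200 mg. Normal curves after starting a few wells by hand would confirm this.
- The filters or read settings may have changed, so confirm 390 nm excitation and 460 nm emission. This could lower the calibrator slope, but wouldn't by itself lengthen the lag.

If the reader won't hold temperature, book a service and save your standard. Repeat the runs made since Monday, because calibration doesn't correct for slower coagulation in a cool plate. Adding a temperature check to the start-up sheet should catch it next time.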